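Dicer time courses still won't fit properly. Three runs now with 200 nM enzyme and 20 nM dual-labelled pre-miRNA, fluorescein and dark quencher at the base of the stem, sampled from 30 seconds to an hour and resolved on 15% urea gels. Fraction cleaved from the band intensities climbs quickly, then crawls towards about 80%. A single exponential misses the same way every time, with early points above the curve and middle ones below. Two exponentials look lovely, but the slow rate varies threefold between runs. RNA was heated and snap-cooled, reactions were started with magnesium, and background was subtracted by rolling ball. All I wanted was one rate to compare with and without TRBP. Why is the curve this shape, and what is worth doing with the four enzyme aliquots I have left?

Your RNA is most likely a mixture, with good hairpins cut quickly and misfolded or dimeric molecules cut slowly or never. With tenfold excess enzyme, product release shouldn't explain it. The slow rate probably wanders because an hour doesn't define the plateau, so the two trade off in the fit. Dicer losing activity could also contribute.

Before spending enzyme, refit all three runs with a shared plateau. If the fast rate holds steady, that is your number, reported with its amplitude. Also run the folded RNA on a native gel. If you see dimer, refold it more dilute in low salt.

Use one aliquot for a pilot with and without TRBP, sampling from 10 seconds to two hours. At one hour, add fresh Dicer to a portion of each. Renewed rapid cleavage points to enzyme decay, in which case shorten the preincubation and rely on early points. No change points to resistant RNA.

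Spend the other three on paired replicates, splitting each aliquot between the two conditions and preincubating identically before adding magnesium. Compare both fast rates and amplitudes, since TRBP could change either. If the fits remain unstable, compare the time to 40% cleavage.

Check your quantitation too, because any quenching of intact RNA inflates the apparent fraction cleaved and distorts the curve. Don't correct with a solution value, since BHQ1, if that is your quencher, can lose most of its effect in a urea gel. In your existing scans, find the factor f that keeps product + f × substrate constant across equally loaded lanes, then refit using product / (product + f × substrate) to see whether the second phase remains. Measuring product alone against a fluorescein oligo standard also works.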